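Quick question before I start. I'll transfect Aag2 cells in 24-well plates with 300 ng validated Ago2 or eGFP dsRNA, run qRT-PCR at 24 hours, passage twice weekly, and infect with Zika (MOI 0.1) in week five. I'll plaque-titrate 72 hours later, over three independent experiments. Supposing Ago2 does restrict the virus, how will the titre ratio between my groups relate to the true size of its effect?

The titre ratio depends on how much Ago2 is present during the 72 hours of infection, whereas the qRT-PCR reports its transcript about a month earlier. The question is whether a single dsRNA transfection can bridge that interval.

Transfected dsRNA is a finite supply. It is diced into siRNAs, which are degraded and divided among daughter cells, and mosquito cells lack the RNA-dependent RNA polymerase that sustains silencing in nematodes. Knockdown typically lasts several days to a week or so. By week five, the cultures will have been passaged roughly eight to ten times. Even at modest splits of 1:3 to 1:5, that is a dilution of several thousandfold or more, before any degradation is counted. The Ago2 gene remains intact, so its transcript and protein should have recovered weeks before the virus arrives. Strong knockdown at 24 hours would give no warning of this.

Incomplete knockdown is a smaller concern. Silencing Ago2 depends on Ago2 itself, and existing protein outlasts its message, so even a well-timed experiment leaves some activity. That would reduce the measured effect, while the five-week delay should remove it altogether.

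The Ago2-to-eGFP titre ratio will therefore be close to 1, whatever the true strength of restriction, and three experiments will simply reproduce that false negative. The fix is to expand the cells first, transfect them, and infect about 24 to 48 hours later, with a second dsRNA dose if needed. Knockdown should be checked in parallel wells at infection and harvest, ideally by protein or a silencing reporter. The resulting ratio will still probably underestimate the full effect. If the five-week schedule is essential, transfect shortly before infection in week five or use an Ago2 knockout line with a matched control.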